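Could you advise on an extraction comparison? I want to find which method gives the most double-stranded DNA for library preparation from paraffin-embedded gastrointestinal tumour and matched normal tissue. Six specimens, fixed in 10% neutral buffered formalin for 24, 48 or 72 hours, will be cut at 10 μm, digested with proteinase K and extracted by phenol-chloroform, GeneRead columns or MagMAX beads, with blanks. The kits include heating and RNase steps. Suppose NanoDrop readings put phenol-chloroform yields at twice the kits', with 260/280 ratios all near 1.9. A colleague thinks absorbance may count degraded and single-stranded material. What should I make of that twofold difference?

Absorbance at 260 nm counts DNA, RNA and short fragments alike, so the question is whether the extra material could match the DNA in amount.

RNA easily could. A diploid cell holds about 6 pg of DNA and roughly 10–30 pg of RNA. Fixation fragments that RNA without removing its absorbance, and phenol-chloroform recovers it, whereas the kits include RNase. Retaining only about 5 pg per cell would double the reading. An equal mixture of DNA and RNA gives a 260/280 ratio near 1.9, so the ratios offer no reassurance. Residual phenol can add to this, since roughly 0.01% mimics a few tens of ng/µL of DNA, although substantial carryover would shift the peak towards 270 nm.

Degraded and single-stranded DNA also matter. Denaturation raises absorbance by only about 40%, so it cannot create a twofold gap alone, but denatured DNA is counted in full while contributing little to a standard double-stranded library. Precipitation can also retain short fragments that columns and beads discard. In fixed tissue, absorbance commonly exceeds double-stranded yield severalfold, with the excess depending on the method. The bias need not run only one way, because the kits' heating reverses crosslinks but can also denature DNA. If 20% of the phenol-chloroform reading and 40% of a kit reading were double-stranded, the yields would be identical. Blanks cannot reveal these tissue-derived differences.

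The twofold difference therefore does not show that phenol-chloroform gives more double-stranded DNA. Much of it is probably RNA and small fragments, and the advantage is likely to shrink and could reverse. The true ranking needs a test: measure every extract with a double-strand-specific dye such as Qubit or PicoGreen, ideally after matching RNase treatment, and compare total yield per amount of tissue within each specimen. Fragment sizing or short- and long-amplicon qPCR should then confirm which extracts suit library preparation, particularly after 72 hours of fixation.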